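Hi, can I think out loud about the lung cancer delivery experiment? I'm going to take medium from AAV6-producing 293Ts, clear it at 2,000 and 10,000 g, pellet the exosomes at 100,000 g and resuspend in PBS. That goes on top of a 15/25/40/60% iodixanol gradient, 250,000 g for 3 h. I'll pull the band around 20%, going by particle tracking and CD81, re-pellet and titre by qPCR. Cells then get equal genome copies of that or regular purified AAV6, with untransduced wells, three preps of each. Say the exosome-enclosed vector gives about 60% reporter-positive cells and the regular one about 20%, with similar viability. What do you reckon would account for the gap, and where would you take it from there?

Consider a free capsid caught in the 100,000 g pellet. Once loaded on the gradient, it is much denser than the 20% region and sediments towards the 40% layer, while vesicles stop near their buoyant density. A few capsids may lag behind, but they would behave like the regular vector, which gives only 20% positive cells at the same dose. Free virus would therefore dilute the advantage. A capsid stuck to a vesicle's exterior could stay in the band and benefit from the ride, so this possibility affects the word "enclosed" while leaving the delivery gain intact.

The vesicle itself is pelleted twice, exposed to iodixanol and resuspended. Some vesicles will rupture or clump, but capsids are robust, and damage would mostly reduce the gap. Any plasmid counted by qPCR would likewise leave the exosome wells underdosed with real vector.

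On reaching a cell, the vesicle may also deliver reporter protein made in the producer cells. To explain the gap, that finite cargo would have to make an extra 40% of cells positive. This is unlikely for a bright fluorescent signal read after two or three days, and a reading a few hours after dosing would check it. Meanwhile, a bare capsid depends on surface glycans and receptors for entry and productive trafficking, whereas a vesicle offers additional ways to attach and enter.

The likeliest explanation is thus more efficient delivery per genome through vesicle association, giving three times as many positive cells, or roughly four times as many successful events under a simple Poisson model. The next step is a dose series using nuclease-resistant titres, with and without neutralising anti-AAV6 antibody, including regular AAV6 mixed with vector-free exosomes. Antibody resistance and a failure of simple mixing to reproduce the gain would support enclosure. Uptake measurements and testing in lung tumour models would then follow.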